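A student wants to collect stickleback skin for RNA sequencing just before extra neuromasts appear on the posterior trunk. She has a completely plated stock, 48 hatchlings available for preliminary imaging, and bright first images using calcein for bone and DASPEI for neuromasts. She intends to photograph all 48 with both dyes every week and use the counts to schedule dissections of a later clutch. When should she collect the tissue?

**1. Why might her counts give the wrong collection time?**

Repeated DASPEI is reported to mark neuromasts unreliably. If new ones go unseen, their apparent onset shifts later, and she could harvest skin after the event she hoped to precede. Bright first images cannot exclude this.

**2. How should she find the right stage?**

She should allow one DASPEI exposure per fish. Eight fish can supply plate histories through weekly calcein alone (0.2%, 10 minutes). Each week, five new fish receive calcein and, one or two days later, DASPEI (0.025%, 15 minutes), then are rinsed, imaged and retired. She orders these by plate count, finds where posterior off-midline neuromasts first appear, and collects just before that stage. The calcein group tells her roughly when it will arrive.

**3. How certain is the need for this precaution?**

It rests on an unquantified observation, and findings elsewhere are mixed, so her stock may be unaffected. She can check by comparing restained fish with stage-matched siblings new to DASPEI throughout the planned weeks.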